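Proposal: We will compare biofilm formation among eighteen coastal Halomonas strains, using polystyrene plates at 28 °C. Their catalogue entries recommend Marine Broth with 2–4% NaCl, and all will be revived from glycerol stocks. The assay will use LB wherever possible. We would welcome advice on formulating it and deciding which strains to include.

Review: Your only guidance on salt comes from a medium you are about to leave. A requirement measured in one background can shift when the other ingredients change, so copying the number may not reproduce the conditions.

In Halomonas, the NaCl requirement is often higher in LB than in Marine Broth, for reasons that remain unknown. Following the catalogue could therefore exclude usable strains, which would appear to need marine minerals.

I would make 8% NaCl the default, even for these low-salt listings. Use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with 20 g NaCl as the fallback. Preculture in the test medium beside a Marine Broth viability control, allow 14 days from frozen stock, and confirm growth by subculture. Leave a strain in Marine Broth if it fails at 8%, 2% and its listed concentration, but claim a missing nutrient only if adding that nutrient restores growth.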